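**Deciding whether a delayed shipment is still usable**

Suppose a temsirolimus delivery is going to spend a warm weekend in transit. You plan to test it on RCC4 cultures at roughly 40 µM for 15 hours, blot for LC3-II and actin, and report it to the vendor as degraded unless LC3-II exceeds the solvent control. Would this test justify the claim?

LC3-II is both made and consumed by autophagy, so a working mTOR inhibitor can reduce it. Temsirolimus does so in RCC4 at this dose and time, which means your test could condemn an intact shipment.

Obtain properly stored, proven drug and determine its direction and range of effect over at least three runs of your protocol. Probe for phospho-S6 and total S6 as well, keeping chloroquine out of all these samples. Use the shipment if its LC3-II change fits that range and it eliminates phospho-S6 without altering total S6.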